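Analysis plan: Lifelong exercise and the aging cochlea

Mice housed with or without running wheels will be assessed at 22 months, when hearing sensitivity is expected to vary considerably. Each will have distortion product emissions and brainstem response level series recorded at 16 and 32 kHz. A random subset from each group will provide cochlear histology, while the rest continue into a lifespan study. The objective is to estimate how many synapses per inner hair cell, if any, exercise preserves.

The group comparison depends on the quality of the estimated counts, so the default predictor will be wave 1 amplitude at 60 dB SPL. The customary 80 dB tone is meant to limit outer hair cell influence, but it predicts broad loss less accurately, by roughly half a synapse. Growth slopes offer no improvement and will be omitted. Weak responses will receive extra averaging before any increase in level.

In the histology subset, we will fit synapses = b0 + b1 × amplitude at corresponding frequencies. Since 60 dB has little validation across strains, 70 and 80 will be considered within the training folds of a repeated ten-fold cross-validation grouped by mouse. The chosen model must have lower root-mean-square error than intercept-only and emissions-only models. Residuals will be examined by threshold, frequency and housing group.

We will then compare predicted counts between groups, bootstrapping cages through both calibration and comparison to obtain intervals. Exercise could also affect hair cells, so any claim of synapse preservation will require agreement with the direct counts.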